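An immunologist might assume that untreated virus from the refrigerator is the most natural antigen available. But the fusion protein of respiratory syncytial virus flips irreversibly into another shape within days, so antibodies against the first shape find little to bind. A specimen still free to change under-reports its original state.

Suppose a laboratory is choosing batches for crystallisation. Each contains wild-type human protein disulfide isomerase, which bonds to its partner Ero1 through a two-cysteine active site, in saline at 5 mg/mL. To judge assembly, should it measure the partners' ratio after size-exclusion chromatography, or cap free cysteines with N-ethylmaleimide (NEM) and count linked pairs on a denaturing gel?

Counting linked pairs requires the link, like the viral protein's first shape, to last until measurement. Yet the site's second cysteine can cut it. That residue probably lies buried during capping and acts when the protein unfolds, so here even fresh material suffers. A fully paired batch can look only one-sixth linked, regardless of NEM dose or time, and be thrown away.

The laboratory should choose by ratio, looking for 1:1 on a reducing gel. If the bond itself matters, it should also run a complex with the offending cysteine, Cys400, changed to alanine, which should stay mostly linked and migrate to the same place. The wild-type gel shows only the least linkage that a batch contains.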